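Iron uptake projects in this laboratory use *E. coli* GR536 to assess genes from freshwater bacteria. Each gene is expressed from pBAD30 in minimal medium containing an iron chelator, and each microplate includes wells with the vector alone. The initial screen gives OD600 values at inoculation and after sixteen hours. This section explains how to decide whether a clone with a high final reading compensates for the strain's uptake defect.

A final density reflects both growth and death, so a low control reading need not mean iron starvation. GR536 harbours prophage ϕ80, and intact pBAD30 promotes early lysis, with phage levels rising by roughly a thousandfold or more. Disrupting the cloning site reduces lysis, which can make a useless gene look beneficial.

1. **Broaden the controls.** Run the clone with untransformed GR536, empty pBAD30, and an unrelated insert or cloning-site deletion. Ideally, add an inactive candidate. This is the decisive step, because poor growth confined to empty-vector wells indicates a probable artefact.

2. **Capture the first hours.** Measure about every six minutes and examine linear plots for plateaus or dips below OD600 0.25 or so. Sparse readings and logarithmic axes can obscure lysis followed by regrowth.

3. **Include iron-replete wells.** Collapse despite sufficient iron suggests a cause other than starvation.

4. **Measure phage.** Spin down samples near the plateau and spot a tenfold supernatant series onto sensitive soft-agar lawns. Calculate PFU/mL as plaques × fold dilution / mL spotted. A matched Δ*fhuA* lawn lacks the ϕ80 receptor and should show no plaques, while sequencing can confirm the prophage. Plate for viable counts as well, since a high titre need not mean extensive killing.

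5. **Rebuild the baseline.** Remove the host's FRT-flanked resistance cassettes with FLP, and use an inactive-insert or cloning-site-deleted control. These changes reduce lysis but leave ϕ80 in place, so confirm that the control follows untransformed cells without collapsing.

6. **Score the clone again.** Require better growth than the validated controls specifically under iron restriction. Measure uptake before calling it a transporter, because growth is indirect evidence.

Never use titres to correct old density readings, as no conversion exists. The mechanism is unknown, and the evidence covers one host–vector pair and one unrelated insert. Check other vectors individually and retain those that pass.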